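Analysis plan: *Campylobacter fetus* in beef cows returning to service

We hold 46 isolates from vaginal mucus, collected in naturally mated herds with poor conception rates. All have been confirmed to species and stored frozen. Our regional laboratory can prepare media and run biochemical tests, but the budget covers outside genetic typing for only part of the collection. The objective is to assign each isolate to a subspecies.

Convention assigns any isolate growing on 1% glycine to subsp. *fetus*, which misclassifies those *venerealis* strains that withstand as much as 1.1%. Our primary measurement will therefore be the highest concentration permitting clear growth.

Duplicate plates will contain 0, 1.0, 1.1, 1.2, 1.3 or 1.5% glycine (w/v of complete medium, blood included). They will receive McFarland 1 suspensions and about three days of microaerobic incubation at 36–37°C. We will also assess selenite reduction and H2S production in cysteine medium.

Presumptive assignments will follow these rules:

- Subsp. *fetus* requires growth at 1.2% or higher and both reactions positive.
- Subsp. *venerealis* biovar intermedius requires no growth beyond 1.1% and both reactions positive.
- Classical *venerealis* requires no growth beyond 1.1% and both reactions negative.

Other profiles and borderline readings will be retested.

Neither the boundary nor this spacing is well validated. Genetically characterized controls of all three types must therefore grow on glycine-free agar, with *fetus* alone passing 1.1%. Outside typing will go to presumptive *venerealis*, unresolved isolates and any bearing on breeding certification.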